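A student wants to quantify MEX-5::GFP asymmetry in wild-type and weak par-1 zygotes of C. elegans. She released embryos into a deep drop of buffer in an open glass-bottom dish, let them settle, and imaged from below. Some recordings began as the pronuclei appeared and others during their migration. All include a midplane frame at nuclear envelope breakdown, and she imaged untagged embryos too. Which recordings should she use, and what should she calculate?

Use all the recordings, measuring at nuclear envelope breakdown. Starting stage matters when a coverslip presses on a weak mutant that is still establishing polarity, which can make its gradient variable. In this open dish nothing presses on the embryos, so no exclusion follows.

Each intensity is background plus a term proportional to concentration. The anterior window therefore reads A = kCa + B, and the posterior reads P = kCp + B. Untagged embryos supply B. Subtracting it and dividing cancels k, giving Ca/Cp = (A − B)/(P − B). Compare this concentration ratio between genotypes as usual.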